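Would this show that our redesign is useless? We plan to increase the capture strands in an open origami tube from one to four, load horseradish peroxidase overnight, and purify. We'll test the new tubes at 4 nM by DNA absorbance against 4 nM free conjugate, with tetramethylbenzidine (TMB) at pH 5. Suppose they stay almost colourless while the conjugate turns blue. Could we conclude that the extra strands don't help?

Best answer: Your benchmark assumes that a successful assembly would perform like its active component alone. But an assembly's concentration includes copies missing that component, and the surrounding structure may hinder or help it. Here, vacancies and possibly poor access of TMB to the DNA-lined cavity could conceal a real improvement. Four strands can give about three times the rate of one and still look feeble beside free enzyme.

Even with four, tubes of unknown occupancy can trail conjugate about fivefold with o-phenylenediamine at pH 5, and by more with TMB. Don't take that as your expected value, though. Experience differs among labs, for untested reasons, and well-loaded closed cages can turn over ABTS at 9–10 times the free rate at pH 7.5.

Test both designs across 0.4–160 nM, as material allows, in your own TMB mixture. Add non-capturing origami to the free reference, and process tubes with no capture strands to check for residual enzyme. For each design, divide the blank-corrected initial rate per mole by the conjugate's, using independent loadings. Compare those ratios to judge the redesign, and divide 4 nM by the better one to set your working concentration.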